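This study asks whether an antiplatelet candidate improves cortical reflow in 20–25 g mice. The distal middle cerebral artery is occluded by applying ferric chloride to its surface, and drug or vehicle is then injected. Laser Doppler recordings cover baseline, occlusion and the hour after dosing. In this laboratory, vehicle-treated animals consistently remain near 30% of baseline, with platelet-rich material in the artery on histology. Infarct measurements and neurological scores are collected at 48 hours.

**Model suitability.** An antiplatelet effect can be hidden when an artery is blocked with bare nylon, because withdrawal alone restores most of the flow. Collagen coating of the filament is meant for that circumstance. Here the occlusion is itself a thrombus, and controls retain a reproducible deficit of about 70 points. The model will be used unchanged, with a standard comparison between groups.

**Step 1. Allocation.** Group size will be calculated from the existing control variance and the smallest worthwhile improvement. Mice will be randomized, and the surgeon and assessors will be blinded.

**Step 2. Normalization.** Each reading will be converted to 100 × signal / that animal's preocclusion baseline. The primary outcome will be mean flow over the last ten minutes of recording, giving one value per mouse.

**Step 3. Exclusions.** Flow must fall below 20% of baseline before dosing. Failed occlusions and surgical perforations will be excluded and listed by group. Persistently low flow will never justify exclusion, because it is the response being measured. Deaths and bleeding will be reported for both arms.

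**Step 4. Primary comparison.** We will estimate the drug-minus-vehicle difference in percentage points, with a 95% confidence interval and Welch's t-test. Individual values and complete time courses will be plotted so that any reocclusion is visible.

**Step 5. Supporting outcomes.** Swelling-corrected infarct volume will be calculated as the volume of the opposite hemisphere minus the surviving volume of the affected hemisphere, and compared in the same way. Neurological scores will be compared with a rank-based test.

**Step 6. Interpretation.** Higher flow accompanied by less injury will support a useful effect. A narrow interval around zero will count against a worthwhile flow benefit at this dose and timing, since there was ample thrombotic deficit to treat. A wide interval will be reported as inconclusive.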